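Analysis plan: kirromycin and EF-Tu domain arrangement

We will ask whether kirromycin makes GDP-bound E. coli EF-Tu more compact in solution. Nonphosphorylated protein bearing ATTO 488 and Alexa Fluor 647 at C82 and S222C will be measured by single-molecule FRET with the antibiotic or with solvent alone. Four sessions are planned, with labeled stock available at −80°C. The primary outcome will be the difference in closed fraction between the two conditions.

Before analyzing any drug effect, we will establish a reference from freshly labeled, never-frozen protein with GDP alone. It must be reproducibly dominated by the open state, with no distinct population above an efficiency of about 0.9.

Fresh protein will also be the default for both conditions. Freezing and thawing this construct may unpredictably introduce a population at roughly 0.9 to 1, even after flash-freezing in 25% (w/v) glycerol. The effect has not been systematically documented, but it could be scored as kirromycin-induced closing or distort the baseline.

Any thawed aliquot will first be measured with GDP and no drug, under the reference conditions. We will compare its overall histogram and its fraction above 0.9 with the reference, using the variation among fresh replicates to judge agreement. Passing one aliquot will not qualify the others. Each accepted sample will then be split between drug and solvent.

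Only fresh preparations and matching aliquots will enter the primary analysis. An aliquot with an increased high-FRET fraction will be replaced with newly labeled protein.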